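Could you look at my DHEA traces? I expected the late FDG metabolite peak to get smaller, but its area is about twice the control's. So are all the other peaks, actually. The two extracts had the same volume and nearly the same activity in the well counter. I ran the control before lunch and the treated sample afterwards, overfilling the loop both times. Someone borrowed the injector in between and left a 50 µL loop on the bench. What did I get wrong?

Probably nothing in your preparation. My bet is that the 50 µL loop on the bench is the one you used for the control, and the borrower fitted a 100 µL loop. With overfilling, the loop sets the injected volume, so every peak would double despite equal activity in the extracts.

- Read the label on the installed loop and ask the borrower what they swapped. If it went from 50 to 100 µL, halve the treated areas for a provisional comparison.
- If the volume is unchanged, check the detector range, flow rate and decay correction. Halving the flow doubles radioactive peak areas and delays retention, while a correction error of one half-life, 110 minutes, also gives a factor of two.
- If enough activity remains, rerun both extracts back to back, loading at least three loop volumes and correcting to the same reference time.

You can also rescue today's traces by expressing each peak as a percentage of that run's total decay-corrected area, provided the detector wasn't saturated. Since everything doubled together, the late peak's share is probably unchanged, suggesting no clear DHEA effect under these conditions. Next time, keep DHEA present throughout labelling, but don't count on a smaller peak: DHEA is an unreliable G6PD inhibitor in intact cells and can even raise oxidised FDG products. That may not hold in every line, so check the direction in yours alongside a G6PD knockdown.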